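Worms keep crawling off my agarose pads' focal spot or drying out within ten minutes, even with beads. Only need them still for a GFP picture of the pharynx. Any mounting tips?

For a still picture, I'd anaesthetise them with sodium azide and seal the coverslip. Azide stops pumping as well as crawling, which matters for a sharp pharynx.

1. Make a fresh 2 to 3% agarose pad in M9, using two layers of lab tape on neighbouring slides as spacers. Thin pads dry quickly, so keep it covered until you need it.
2. Add 3 to 5 µl of 10 to 25 mM sodium azide in M9. It's very toxic, so wear gloves, keep it away from acid and collect the waste.
3. Pick in 10 to 20 worms of the same stage, since large ones hold the coverslip off small ones. Letting them crawl on an unseeded plate first removes bacteria and cuts background.
4. Wait two to five minutes until they stop, nudge them together with an eyelash, and lower the coverslip gently without sliding it.
5. Seal the edges with VALAP or petroleum jelly, and keep waiting slides in a box with damp tissue.
6. Find the heads in brightfield, because blue light makes worms move, and image within about 20 minutes. Longer in azide can alter morphology and fluorescence, so keep the timing consistent if you're comparing brightness.

If you'd rather avoid azide, 5 to 10 mM levamisole works well, although the body shortens and the pharynx may still twitch. Exposures under about 50 ms usually get around that.

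Beads are the better choice if you need drug-free animals, and they usually fail because the pad is too soft or too wet. Use 10% agarose with only about 0.5 µl of 0.1 µm polystyrene beads, put the coverslip on immediately and seal it. Expect some pumping to continue even when the body is held still.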